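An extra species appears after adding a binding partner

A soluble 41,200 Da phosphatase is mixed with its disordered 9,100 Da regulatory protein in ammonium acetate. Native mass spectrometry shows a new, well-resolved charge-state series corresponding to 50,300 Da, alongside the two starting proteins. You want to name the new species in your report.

Report a one-to-one complex, since 41,200 plus 9,100 equals 50,300. Disorder undermines this arithmetic when size is estimated from gel migration, where complexes can run high and self-oligomers can overlap them. Here the instrument determines mass from the charge-state series, so an extended shape does not alter the answer. Five or six regulators would weigh 45,500 or 54,600 Da and be easily distinguished. Migration standards are unnecessary. Results for weak complexes vary among labs, so make your routine check that the peak persists on dilution.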